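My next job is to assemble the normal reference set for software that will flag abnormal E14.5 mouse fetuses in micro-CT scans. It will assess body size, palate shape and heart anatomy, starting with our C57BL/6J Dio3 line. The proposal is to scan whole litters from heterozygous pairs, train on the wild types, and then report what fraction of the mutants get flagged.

Whatever I put in the training set becomes the definition of healthy, so I need more than a wild-type genotype. In these intercrosses, wild types are as underweight at E14.5 as their mutant siblings, and some have malformed palates or hearts. If I train on them, the software will accept small bodies and may learn to accept the defects. The flagged fraction would come out too low.

I need fetuses with two wild-type parents. I'll breed those pairs from our colony alongside the heterozygous pairs, matching age and parity, with equally tight timing and identical fixation and scanning. Any age we add later gets its own reference matings.

The database must record parental cross as well as genotype, so that nobody merges the two kinds of wild type. I'll hold back some whole reference litters to measure false alarms, then report flag rates for those and for each intercross genotype. That allows comparisons between crosses and among siblings.

I'll train only on the wild-type cross and move the wild-type littermates into the test set.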